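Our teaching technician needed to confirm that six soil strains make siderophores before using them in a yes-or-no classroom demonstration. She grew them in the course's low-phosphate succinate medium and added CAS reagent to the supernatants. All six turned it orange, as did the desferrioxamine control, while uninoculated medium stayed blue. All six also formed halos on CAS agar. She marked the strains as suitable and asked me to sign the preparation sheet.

Her conclusion holds, and the sheet can be signed. Relying on one carbon source or reduced phosphate causes trouble when a good producer makes too little and is then rejected or ranked low. In that situation, glucose and succinate cultures should be compared before deciding. Here every strain was positive, the controls behaved properly, and no ranking is intended, so no producer has been overlooked. She should record all six as CAS-positive under these conditions and prepare the class cultures with the same medium and incubation time.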